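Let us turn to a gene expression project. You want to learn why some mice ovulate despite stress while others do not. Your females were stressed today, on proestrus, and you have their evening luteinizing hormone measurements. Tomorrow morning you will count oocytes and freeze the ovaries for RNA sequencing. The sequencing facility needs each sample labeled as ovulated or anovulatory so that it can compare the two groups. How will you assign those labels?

Most people would label a mouse anovulatory if her hormone levels stayed flat and her ampullae were empty. But oocytes travel onward, so that rule can put ovaries that ovulated early into the anovulatory group and contaminate your comparison. Before labeling anything, tease open the full length of every oviduct whose ampulla is empty, noting the number and location of oocytes. Give mice with oocytes further down their own group, called apparently early because location is indirect evidence. Only two fully searched, empty oviducts earn the label "no ovulation detected by collection."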